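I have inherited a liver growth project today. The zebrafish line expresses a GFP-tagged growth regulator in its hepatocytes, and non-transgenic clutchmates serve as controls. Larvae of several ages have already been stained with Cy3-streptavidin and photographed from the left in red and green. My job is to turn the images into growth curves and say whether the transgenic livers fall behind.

My first instinct is to outline everything in red. But that signal comes from the hepatocytes' own biotin, and this transgene may disturb those cells. With UHRF1 overexpression, staining disappears between days 5 and 7 while the liver remains. If that happens here, my curve would plunge for the wrong reason.

So I will first search every age for green liver lacking red. If the stain fills all livers in both groups, I can use it throughout.

Otherwise, I need an age when transgenics show both signals. I will outline their left lobes independently in each channel, leaving out gut and yolk, and compute d = ln(GFP area / Cy3 area). I want the confidence interval of exp(mean d) near one relative to the effect I am seeking, with no trend in d across sizes. Then I can trace transgenics in green and clutchmates in red at every age. Disagreement would send me to sections.

Later agreement remains an assumption, so I will inspect some older livers anatomically. I will report each group's label and score staining loss separately.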